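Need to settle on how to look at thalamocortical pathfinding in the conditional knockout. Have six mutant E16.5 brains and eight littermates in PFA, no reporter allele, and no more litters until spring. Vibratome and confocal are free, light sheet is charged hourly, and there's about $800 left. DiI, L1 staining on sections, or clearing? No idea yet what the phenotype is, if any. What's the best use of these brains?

I'd use L1 staining on vibratome sections for most of them and keep some hemispheres for DiI. L1 shows the whole pathway, which suits an unknown phenotype, and DiI then confirms that any stray axons are thalamic.

1. Move the brains into PBS with 0.02% azide at 4°C now, since prolonged fixation weakens staining. Reserve two mutants and two controls in PFA for DiI.
2. Test the antibody on a spare littermate. Rat anti-L1 at around 1:200 to 1:500 is a reasonable start. If it's weak, try citrate retrieval at 80°C for 20 to 30 minutes.
3. Embed three mutants and three controls in 4% agarose and cut serial coronal sections at 70 to 100 µm, keeping everything in order. Leave the sixth mutant intact.
4. Block alternate sections in 5% serum with 0.3% Triton, incubate in primary for two nights at 4°C, then in secondary with DAPI overnight. Process both genotypes together.
5. Compare matched levels blind, checking the turn out of the diencephalon, the internal capsule, the pallial-subpallial boundary and extension into cortex. Look especially for bundles heading ventrally toward the hypothalamus or amygdala. Use the remaining sections for follow-up, such as Islet1 for corridor cells.
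6. Bisect the reserved brains. Put a small DiI crystal in the dorsal thalamus of one half and in the cortex of the other, since L1 also labels corticofugal axons. Leave in PFA at 37°C for two to four weeks, checking progress in a spare control. Section without detergent and image within a day or two.

Antibodies and dye should just fit your budget, especially if you borrow a secondary. I'd skip clearing for now, because optimization and light sheet time could use it all. It becomes worthwhile for the last mutant if you find bundles you can't follow between sections.

If axons are simply short of their target, E16.5 alone can't distinguish delay from arrest, so plan on E18.5 or P0 in spring.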